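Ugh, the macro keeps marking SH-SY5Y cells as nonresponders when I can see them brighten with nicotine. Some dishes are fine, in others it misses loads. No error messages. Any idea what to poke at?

I'd poke at the threshold first. If the macro uses baseline mean plus some multiple of the SD, then spontaneous activity, drift or an early nicotine addition can inflate the cutoff in certain dishes. Have it print the cutoff, then plot five missed cells from a bad dish and five detected cells from a good one, with the baseline and response windows marked. That should separate most of the possibilities.

If the peaks are clear but the cutoff sits above them, estimate noise from quiet baseline frames, or use the median absolute deviation multiplied by 1.48. A reasonable starting rule is a ΔF/F0 above both 0.1 and four times that noise for three consecutive frames. If the cutoff is in raw intensity units, switch to background-subtracted ΔF/F0 so dimly loaded dishes aren't penalized.

If the peak falls outside the response window, it's timing. Manual additions vary, and hardcoded frame numbers go wrong when the frame rate changes. Enter the addition time for each dish, end the baseline a few seconds before it, and search the following 60 seconds. Use a lightly smoothed peak, because nicotinic responses desensitize quickly and can disappear in a long average.

If the trace stays flat while the cell visibly brightens, overlay the ROIs on the movie. SH-SY5Y cells clump and shift easily during additions, so an ROI can lose its cell or include silent neighbors. Register the stack and split the clumps. Also check that the ROI Manager and Results table are cleared between files, since leftovers cause mistakes without errors. A bad dish that works alone after a restart gives that away.

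Test the fix against a few dishes scored blind by eye, plus buffer-only additions to catch false positives, then rerun every dish with the same settings. If it still misbehaves, export the mean intensities with Multi Measure and make the calls in a spreadsheet.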